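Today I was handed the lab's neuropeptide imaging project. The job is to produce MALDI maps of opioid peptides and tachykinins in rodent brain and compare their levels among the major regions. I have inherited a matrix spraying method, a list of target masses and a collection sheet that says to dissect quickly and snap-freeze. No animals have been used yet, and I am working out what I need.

I should heat every fresh brain at 95 °C before it goes anywhere near a freezer. Speed alone will not save labile peptides, because frozen peptidases remain functional and probably get another turn when I thaw-mount. I could lose half or more of the signal for many targets and miss nociceptin entirely. Worse, unequal losses could pass for anatomy.

So I need a conductive stabilizer, already hot when I decapitate. I will load the whole brain, evacuate the holder and be heating inside a minute, on the same schedule each time. I want the fresh-tissue, structure-preserving mode, run to its end so the middle gets hot. Freezing and −80 °C storage come afterward.

Will heat ruin the sections? I expect modest flattening, dryness and little cavities, which I can live with at 150 µm. Delicate histology would need its own test.

The supporting evidence is small and does not cover freezing baths colder than −20 °C. I will therefore try both preparations and compute substance P(1–9) over intact substance P, region by region. I want to see the fragment drop and its parent climb. Root-mean-square normalization will do for the peptide images.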